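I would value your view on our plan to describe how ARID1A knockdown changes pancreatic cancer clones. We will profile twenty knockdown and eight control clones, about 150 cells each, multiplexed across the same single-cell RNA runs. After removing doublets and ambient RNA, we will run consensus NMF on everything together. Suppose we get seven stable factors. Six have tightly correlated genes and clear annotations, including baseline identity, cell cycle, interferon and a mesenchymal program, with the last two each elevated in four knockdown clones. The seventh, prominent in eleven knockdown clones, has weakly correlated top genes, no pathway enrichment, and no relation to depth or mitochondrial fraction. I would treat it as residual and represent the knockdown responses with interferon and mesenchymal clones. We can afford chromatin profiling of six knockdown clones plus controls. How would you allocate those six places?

The seventh factor is prominent in eleven of your twenty knockdown clones, whereas interferon and mesenchymal programs together cover at most eight. Setting it aside could mean omitting the commonest response, so it needs a good reason. The usual technical explanations look weak. Multiplexing limits run effects, you have removed doublets and ambient RNA, and the factor tracks neither depth nor mitochondrial fraction. NMF can produce a spare factor that collects noise, but ordinary counting noise has little reason to favour particular knockdown clones.

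What do weak correlations tell you, then? Genes correlate when they rise and fall together in the same cells, as they do under a shared signal such as interferon. ARID1A belongs to a chromatin remodelling complex, and losing it could loosen control over many loci, with each cell misexpressing a different handful. Any two genes would rarely appear together, especially with sparse detection, yet NMF could gather them into a stable factor. Pathway enrichment would also fail if those genes shared a chromatin environment without sharing a function. A widespread loss of regulatory precision could therefore look exactly like your residual.

If that is happening, choosing only interferon and mesenchymal clones would spend the chromatin budget on two minority outcomes. You would miss the response most directly connected to chromatin, or sample it accidentally and credit its features to another program. I am far from certain of this mechanism, since the factor could also pool unrelated clonal quirks, including copy number changes. I am much more confident that its lack of annotation is insufficient reason to exclude it.

I would give two places to clones high in the seventh factor, two to interferon clones and two to mesenchymal clones, accepting that pairs will reveal only large, consistent differences. Choose them with as little overlap between the three factors as possible. Before committing, use your existing data to check that the seventh factor's genes are expressed more often in the chosen pair than in controls, without clustering in one chromosomal segment.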